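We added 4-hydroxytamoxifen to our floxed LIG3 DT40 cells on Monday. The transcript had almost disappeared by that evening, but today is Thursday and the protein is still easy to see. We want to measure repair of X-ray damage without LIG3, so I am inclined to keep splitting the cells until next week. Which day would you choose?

Your data arise because excision quickly cuts off the message, while the antibody keeps detecting something, perhaps inactive LIG3 or a cross-reacting protein. Ligation activity is typically almost gone by days 2 to 3. Apoptosis follows around day 4, so today is probably your day.

Make whole-cell extracts from treated and untreated cultures now. Give 0.5 to 2 µg of each an hour at 25°C with 50 ng of sticky-ended linear plasmid, in buffer with 10 mM MgCl2 and 1 mM ATP. Deproteinize, run a gel, and divide joined DNA by joined plus linear DNA. No immunoprecipitation is needed, because LIG3 does nearly all the joining in this reaction.

If joining is at background and apoptosis remains low, irradiate today and a second aliquot twelve hours later, even with a visible band. Repair may look normal, since living cells also use LIG4 and LIG1.

The mismatch rests on one system and one antibody, and findings elsewhere are mixed. Check it by following activity and apoptosis daily in your next induction.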